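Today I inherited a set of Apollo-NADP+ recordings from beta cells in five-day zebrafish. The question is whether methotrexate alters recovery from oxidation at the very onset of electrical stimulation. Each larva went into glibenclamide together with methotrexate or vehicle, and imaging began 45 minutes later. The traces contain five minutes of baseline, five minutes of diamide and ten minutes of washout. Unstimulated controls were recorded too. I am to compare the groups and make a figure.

I will compare methotrexate directly with vehicle, using the groups as they were dosed. Adding both drugs together causes trouble when the incubation lasts many hours. Methotrexate can then inhibit NAD kinase and may block the NADP+ expansion that accompanies sustained stress, masking the role of folate cycling. These larvae had only 45 minutes of exposure before imaging, which is already brief, and my question concerns the onset of stimulation. There is no reason to repeat the work with a delayed addition.

For each fish, I will fit the phases separately, measure the time to half of its own recovery, and subtract anisotropy at five minutes from anisotropy at 20. I will plot both readouts by group, with confidence intervals for the differences. As usual, I will also inspect absolute baselines and check that the diamide drops have similar depth and speed.

If the groups match, I will report no detectable effect at this early time. The figure will make no claim about cells that have had hours to adapt.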